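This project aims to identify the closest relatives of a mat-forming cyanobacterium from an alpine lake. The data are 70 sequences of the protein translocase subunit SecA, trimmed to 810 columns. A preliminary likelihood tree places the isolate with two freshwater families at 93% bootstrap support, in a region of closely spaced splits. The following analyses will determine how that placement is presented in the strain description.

Conventional validation would accept the placement if its members had ordinary branch lengths and stayed together without the fastest taxa. That cannot exclude a group of slow sequences left behind as moderately faster ones attract each other. Support can be high in that case, and adding sites may strengthen the error. Our decision will therefore turn on whether a divergence ranking, obtained without the preliminary tree, predicts the group.

1. Each sequence will be tested against mean amino acid composition by chi-square. A pass will count only against compositional bias.

2. Unique substitutions will be totaled per sequence at columns constant in all but one or two taxa. Two changes in one column must be clearly independent to count.

3. We will generate 100 random 810-residue sequences from average frequencies. Each will enter its own parsimony analysis with 20 random addition orders. Attachments to tips and stems will be logged as indicators of divergence.

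4. Sequences or groups receiving at least 5% will be removed and the measurements repeated, probably for four rounds. This repetition is essential, because moderate divergence shows only after the extremes are gone. Ranks will replace the cutoff as chance attachment nears it.

5. Both measures will be recalculated with the slowest member of each remaining lineage, so that close relatives cannot mask each other. Only single unique substitutions will count, with a few outside taxa defining conserved columns. Likelihood branch lengths will be refitted and terminals compared with internodes.

6. Known differences in SecA domains or interactions will be mapped onto the tree.

The placement will be described as indistinguishable from artifact if function predicts it or its members persistently rank least divergent, especially with the next slowest lineage as sister. If they are locally the fastest, we will suspect long-branch attraction. Established families will receive the same scrutiny. A placement that crosses these patterns and survives changes of model and sampling will be accepted provisionally.

These diagnostics cannot refute a relationship. Their cutoff is heuristic, and they have not been evaluated with simulations or profile mixture models, so we will also examine other genes and shared indels.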